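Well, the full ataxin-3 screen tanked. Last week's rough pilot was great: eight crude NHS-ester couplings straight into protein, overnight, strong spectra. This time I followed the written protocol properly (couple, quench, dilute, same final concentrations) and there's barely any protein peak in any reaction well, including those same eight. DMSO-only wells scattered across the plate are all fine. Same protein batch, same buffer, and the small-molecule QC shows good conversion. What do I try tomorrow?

Try leaving out the quench. It's the main new ingredient since the pilot, and your DMSO wells presumably never received it. Carried-over hydroxylamine, if that's your quencher, can wipe out some proteins' signal, possibly by destabilising them, while the small-molecule QC looks perfect.

1. Make two or three pilot couplings fresh and split each three ways: pilot method, full protocol, and full protocol without quencher. Match the final concentrations.
2. Alongside, treat protein with quencher alone, diluent alone, quenched and unquenched mocks without amine, and DMSO.
3. Check the final pH of a failed well and recheck the quencher dilution. Hydroxylamine hydrochloride, for example, can overwhelm a weak buffer unless neutralised.
4. Inject immediately, after two hours and after overnight incubation. Instant loss suggests suppression or rapid precipitation, while gradual loss suggests modification or unfolding.

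If quencher alone reproduces the failure at the correct pH and dilution, screen unquenched, provided the unquenched mock leaves the protein mostly unmodified. Leftover ester can acylate lysines, so include reagent-only wells, reject compounds that label more than once and confirm hits as purified compounds. If only the quenched mock and reactions fail, suspect a quench by-product and omit the quench here too. If the diluent fails, replace it and check the dilution plasticware.

If the unquenched background is heavy, use less ester or clean up by solid-phase extraction. Less quencher, or pH-adjusted Tris or glycine, may also work, but check that both protein and products tolerate it. Confirm any fix overnight on the original eight before committing another plate.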